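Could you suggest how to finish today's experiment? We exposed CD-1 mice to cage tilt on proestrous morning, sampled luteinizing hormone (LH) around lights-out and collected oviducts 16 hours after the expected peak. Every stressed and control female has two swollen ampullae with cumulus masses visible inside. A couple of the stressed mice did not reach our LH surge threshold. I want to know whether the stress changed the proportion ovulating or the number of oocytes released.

Calling the two low-LH mice anovulatory would be a mistake, because a surge can go undetected in a female that ovulates. Score ovulation from the oocytes.

Stress experiments need a search of the entire oviduct when an ampulla is flat or empty, since oocytes released early may have moved further along. Your animals all have cumulus masses in swollen ampullae on both sides. That indicates approximately normal timing, so the ordinary ampullary count is appropriate.

Place each oviduct in buffered saline under the dissecting microscope, puncture the swelling and let the mass emerge. Count the oocytes, using a brief hyaluronidase treatment if the cumulus obscures them. Add the left and right counts to obtain one value per mouse, ideally without knowing her group.

Once oocytes are confirmed, report that all females ovulated in both groups. Compare oocytes per female and give the difference with a confidence interval. Present surge status in its own column, retaining the two low-LH animals as having ovulated without a detected surge. No further dissection is needed.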